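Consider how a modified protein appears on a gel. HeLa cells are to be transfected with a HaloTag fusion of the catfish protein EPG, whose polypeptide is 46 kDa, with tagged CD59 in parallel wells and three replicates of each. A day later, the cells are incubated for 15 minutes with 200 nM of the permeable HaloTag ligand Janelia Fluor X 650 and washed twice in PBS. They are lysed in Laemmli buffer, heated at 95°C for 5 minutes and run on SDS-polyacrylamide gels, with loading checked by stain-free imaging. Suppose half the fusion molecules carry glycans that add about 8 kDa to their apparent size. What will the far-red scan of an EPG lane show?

I first need the label to survive sample preparation. HaloTag forms a covalent bond with its ligand that withstands ordinary heating in Laemmli buffer, and the rhodamine dye needs no folded protein to fluoresce. Fifteen minutes at 200 nM should label much of the fusion, and a permeable ligand reaches both internal and surface pools, so neither form should be strongly favoured.

Could the ligand also mark native HeLa proteins and mimic a modified form? Its chloroalkane is poorly reactive outside the engineered active site, and human cells have no equivalent enzyme. A misleading band would have to rival an overexpressed protein that reacts very rapidly, which is implausible at this dose and time. Noncovalently held dye is released by SDS and runs near the front. Any endogenous band would also appear in the CD59 lanes.

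I therefore expect two bands of roughly equal integrated intensity, one near 46 kDa and a glycosylated one near 54 kDa, on a largely dark background. Each molecule carries one dye, so intensity follows the number of molecules. The upper band may look broader and fainter at its peak because glycans vary. PNGase F should collapse it towards the lower band if they are N-linked.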